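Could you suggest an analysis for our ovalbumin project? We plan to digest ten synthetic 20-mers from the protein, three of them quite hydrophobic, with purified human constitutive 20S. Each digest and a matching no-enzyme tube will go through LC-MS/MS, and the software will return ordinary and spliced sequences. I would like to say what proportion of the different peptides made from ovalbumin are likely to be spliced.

Expect a combined figure from 20-mers to approach half, far above the tenth to an eighth typical of intact proteins. Products that retain a peptide's end are assigned as spliced about half the time, and interior products only about one time in eight, so count them apart.

Start by deleting the hits from your no-enzyme tubes. Then examine each undigested peptide for synthesis faults, especially missing residues, and remove products that carry the same junctions. Proteasome cleavage of those faulty chains creates apparent splices that your control cannot show, and your three hydrophobic peptides are particularly at risk. Have the substrates behind your key hits made again independently, and keep those hits only if they recur.

Filter all remaining sequences at eight residues or longer. Mark as terminal any that include position 1 or 20, whichever splice partner holds it, and mark the others as internal. For each substrate, report spliced sequences over total sequences in each category. Use your internal values when discussing ovalbumin itself.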